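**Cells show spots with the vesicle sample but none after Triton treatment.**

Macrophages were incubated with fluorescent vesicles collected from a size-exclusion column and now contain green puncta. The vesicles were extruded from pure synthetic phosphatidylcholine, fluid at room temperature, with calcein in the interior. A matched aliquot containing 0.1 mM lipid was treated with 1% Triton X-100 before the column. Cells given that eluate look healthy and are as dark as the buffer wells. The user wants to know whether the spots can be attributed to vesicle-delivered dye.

Yes, read this control in the usual way. Detergent controls become doubtful with ultracentrifuged biological material labeled with CFSE, where resistant vesicles or stained protein aggregates can pass through the column and still produce puncta. These liposomes contain no protein, and their calcein is simply trapped inside. The large excess of Triton dissolves the fluid bilayers, and the column separates out the released dye. Dark cells are therefore the expected result. Subtract the background, quantify the puncta, and report liposome-dependent signal without adding further purification.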